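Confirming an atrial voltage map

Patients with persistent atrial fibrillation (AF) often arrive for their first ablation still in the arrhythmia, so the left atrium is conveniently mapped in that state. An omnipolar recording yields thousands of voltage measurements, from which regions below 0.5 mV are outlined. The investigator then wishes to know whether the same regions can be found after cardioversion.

The customary check is one slow-paced bipolar map, but this changes rate along with rhythm and conceals tissue whose voltage falls only during rapid activation. Disappearance therefore does not establish artefact. Around nine-tenths of the missing regions can be expected to return at a rate approaching AF.

Map at 600 ms and again at 250 ms, holding everything else constant. A region that stays low at 600 ms is fixed. One that recovers at 600 ms but is low at 250 ms is functional. One that is normal at both is unconfirmed.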